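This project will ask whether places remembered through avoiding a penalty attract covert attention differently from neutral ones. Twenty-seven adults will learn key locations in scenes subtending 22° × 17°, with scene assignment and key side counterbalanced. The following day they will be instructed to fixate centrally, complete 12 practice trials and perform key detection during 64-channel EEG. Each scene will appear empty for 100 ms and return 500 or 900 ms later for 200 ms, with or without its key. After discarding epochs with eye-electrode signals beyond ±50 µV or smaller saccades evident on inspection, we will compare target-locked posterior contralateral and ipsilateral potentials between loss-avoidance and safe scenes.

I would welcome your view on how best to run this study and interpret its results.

Let's follow a trial and ask what each step does besides its intended job. The empty scene cues a memory, but it also invites a glance, and 500 or 900 ms is ample time for one. Our ±50 µV limit corresponds to roughly 3°, and inspection probably catches saccades down to about 1°, so some smaller ones will survive. Could they mimic attention? Suppose average gaze differs between conditions by 0.2°. That gives roughly 3 µV at the eyes, but only a small fraction reaches posterior electrodes, and baseline correction removes any steady offset. It also barely moves a key lying several degrees out. We would need a much larger, condition-specific shift, which our screening should catch.

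The returning scene also evokes its own response, including any left-right imbalance in the picture. However, counterbalancing scene assignment and key side puts that response into both conditions. Lingering lateralised activity from the cue would reflect memory-guided orienting, and key-absent trials help us separate it from processing of the key.

So we can run this as planned. We should average horizontal eye signals by remembered side and condition, looking for residuals below about 3 µV, then compare contralateral-minus-ipsilateral waves in preset windows, roughly 80–130 ms for P1 and 200–300 ms for N2pc. A condition-by-laterality interaction would support different covert processing of loss-avoidance locations. We should read its direction alongside detection performance, because a smaller N2pc can mean that attention had already arrived.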